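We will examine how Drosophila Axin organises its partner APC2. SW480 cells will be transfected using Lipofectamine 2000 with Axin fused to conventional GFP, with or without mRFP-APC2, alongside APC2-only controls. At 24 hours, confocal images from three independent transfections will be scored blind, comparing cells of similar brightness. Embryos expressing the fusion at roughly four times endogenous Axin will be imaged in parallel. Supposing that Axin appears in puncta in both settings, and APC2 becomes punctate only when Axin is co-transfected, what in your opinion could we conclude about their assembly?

A punctum reports a local concentration of fluorophore, so it is worth asking what else could gather the label. Conventional GFP dimerises weakly, with a dissociation constant of roughly 0.1 mM. To create the puncta, that interaction would have to dominate Axin's own, yet Axin has a DIX domain that polymerises head to tail, as well as binding sites for multivalent partners. GFP might modestly stabilise existing assemblies, but is unlikely to originate them. A monomeric A206K version would settle this if you later study their size or dynamics.

Green bleed-through could mimic APC2 recruitment, but your Axin-only cells will show whether it reaches the red channel. If there were no recruitment, APC2 would stay diffuse around the green puncta, as it is when expressed alone. Comparing cells of similar brightness makes higher APC2 expression an unlikely explanation for the change.

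Abundance matters more for how far you generalise, because polymerisation depends on concentration. The embryos show that puncta are not peculiar to heavy transfection of a cancer line, although fourfold expression could still enlarge them or cross an assembly threshold.

Provided the red and green puncta coincide, you could conclude that Axin forms assemblies without added APC2 and recruits APC2, which does not form visible puncta alone under these conditions. Axin also assembles in embryos at moderate overexpression. This supports Axin as the organiser, while leaving open direct binding, assembly size at endogenous levels, and any help from the truncated human APC in SW480 cells.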